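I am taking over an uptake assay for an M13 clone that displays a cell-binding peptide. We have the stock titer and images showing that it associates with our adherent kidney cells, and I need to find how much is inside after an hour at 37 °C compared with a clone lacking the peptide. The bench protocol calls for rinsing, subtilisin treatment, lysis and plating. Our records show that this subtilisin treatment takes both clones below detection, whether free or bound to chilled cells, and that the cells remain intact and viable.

The standard move is to digest the outside phage and count whatever survives in the lysate, which goes wrong if the enzyme spares some of the outside population. Surface phage can greatly outnumber internal phage. At a hundred to one, sparing just one percent would double my answer.

I would worry about that with a tough polysialic acid-binding phage. Proteases inactivate it only partly, and acid can harm the cells before clearing it. For that phage I would use several incubations in excess soluble polysialic acid, wash away what was released and deduct the titer of identically handled unlysed cells.

My clones, though, are fully susceptible to our subtilisin treatment, even when attached. Chilled cells carry their phage on the outside, so those records test exactly the population I need to eliminate, and the cells come through in good condition. I have no reason to hunt for a soluble competitor. I will follow the bench protocol.

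1. I will seed replicate wells for both clones, with extra wells for cell counts and the routine 4 °C controls.
2. I will add equal infectious doses and incubate the uptake wells for an hour at 37 °C.
3. I will chill the plate and rinse away unbound phage.
4. I will apply subtilisin at the recorded concentration, time and temperature, because those are the conditions known to work.
5. I will stop the enzyme, collect the cells and wash them well, so that it cannot attack phage released during lysis.
6. I will lyse the cells in our usual phage-compatible buffer and plate serial dilutions on the host strain.
7. I will convert plaques to total PFU, divide by cell number and take the ratio of the peptide clone to the control clone.

I will label the result as infectious phage recovered from inside the cells, since anything they have already inactivated will be invisible on the plates.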